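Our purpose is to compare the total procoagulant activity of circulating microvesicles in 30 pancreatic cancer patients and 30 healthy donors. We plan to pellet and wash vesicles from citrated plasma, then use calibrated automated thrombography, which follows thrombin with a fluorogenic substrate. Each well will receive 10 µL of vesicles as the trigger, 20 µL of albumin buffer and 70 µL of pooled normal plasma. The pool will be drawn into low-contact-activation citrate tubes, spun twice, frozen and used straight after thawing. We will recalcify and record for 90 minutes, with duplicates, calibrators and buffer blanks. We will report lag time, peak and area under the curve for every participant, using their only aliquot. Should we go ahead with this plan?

Patient vesicles will come from plasma that may differ from donor plasma in bilirubin, anticoagulant drugs and clotting factors. Washing removes most soluble material, though, and every well receives the same pool, so I expect little distortion from that. Patients may also have more vesicles, with more phosphatidylserine as well as more tissue factor, but these all belong in total procoagulant activity and need no separating.

Background from the pool could obscure a weak signal. However, double spinning removes nearly all platelets before freezing can fragment them, the tubes limit factor XII activation, and the buffer blanks will reveal what remains.

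That quiet background makes me wonder what will start the reaction. Standard thrombography supplies picomolar tissue factor and micromolar phospholipid. Here the vesicles must provide both, and healthy donors carry almost no active tissue factor, while many patients carry very little. Meanwhile, the 70 µL of plasma brings tissue factor pathway inhibitor (TFPI) at around nanomolar concentration, a vast excess. TFPI binds factor Xa and then shuts down the tissue factor–VIIa complex, while antithrombin removes early thrombin. With little contact activation to help, a weak trigger may never cross the threshold for a burst, even in 90 minutes.

Many wells could therefore give flat or unfinished curves, leaving lag time undefined and peak and area unusable, particularly among the healthy donors. The calibrators would still look perfect, because they contain preformed thrombin activity and bypass initiation. Duplicates would only repeat the failure, with no aliquot left.

I think this risk is substantial, though I cannot say how many samples would fail, so I would not run the participants yet. Add a TFPI-blocking antibody to the pool for all wells, including blanks, and describe the result as activity under TFPI blockade. First test that format on vesicles from spare healthy plasma, and commit the study aliquots only once it gives complete curves clearly separated from the blanks.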